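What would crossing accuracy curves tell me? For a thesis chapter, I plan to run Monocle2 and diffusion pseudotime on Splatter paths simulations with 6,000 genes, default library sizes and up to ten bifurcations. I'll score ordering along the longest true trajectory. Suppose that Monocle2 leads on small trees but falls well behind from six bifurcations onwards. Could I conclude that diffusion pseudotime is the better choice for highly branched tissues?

Best answer: Your horizontal axis describes what you asked a generator to make, whereas the methods see only what it actually made. If a generator reproduces the requested shape less faithfully as the request grows, then size and distortion rise together. A falling curve can't tell you which one is responsible.

In your case the distortion would be a late branch lying against an earlier stretch of the tree. A method that joins them takes a shortcut and misorders the cells in between. Monocle2 appears to be more vulnerable to this than diffusion-map methods, on fairly thin evidence. Your crossover could therefore reflect tolerance of overlap, and you might recommend the wrong tool for a tissue whose lineages separate cleanly.

Splatter's paths mode produces more of these short-circuits as you add bifurcations, so the conclusion needs further work. Estimate their frequency in every tree. The proportion of nearest-neighbour edges between branches lacking a shared branchpoint is a sensible measure, although it hasn't been validated. Within each bifurcation level, plot accuracy against that proportion, which should reveal whether overlap tracks the failures. Keep your headline comparison to levels with little overlap, and rerun it on PROSSTT trees inspected in the same way. Make the recommendation only if the advantage persists on well-separated trees from both simulators.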